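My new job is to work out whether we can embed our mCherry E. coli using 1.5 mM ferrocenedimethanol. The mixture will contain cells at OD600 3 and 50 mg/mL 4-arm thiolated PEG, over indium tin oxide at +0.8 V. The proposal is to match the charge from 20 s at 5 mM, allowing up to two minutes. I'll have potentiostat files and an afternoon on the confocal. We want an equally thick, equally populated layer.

I expect the proposal to fall short. Our 1.5 mM lies between 1 mM, where the cell-laden layer barely grows despite accumulating charge, and 2 mM, where trapping is still weak. Reaching the target charge won't show that we've made the target gel.

Could I thin the culture to OD600 1? No, the failure holds from 1 to 6. I shouldn't bank on a higher potential or a much longer run either.

I'll make the 5 mM sample first, since that concentration works, and then take 1.5 mM to its charge. Both get the same culture and a timed, identical wait after loading, so settling can't skew the comparison. Green label on 0.1% of the PEG will outline the gel separately from the red cells. After rinsing, I'll extract thickness and total mCherry signal from stacks taken with the same settings.

Only a match on both would justify 1.5 mM. Otherwise I'm increasing the mediator, and since the minimum that works isn't established, my recommendation will be 5 mM.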